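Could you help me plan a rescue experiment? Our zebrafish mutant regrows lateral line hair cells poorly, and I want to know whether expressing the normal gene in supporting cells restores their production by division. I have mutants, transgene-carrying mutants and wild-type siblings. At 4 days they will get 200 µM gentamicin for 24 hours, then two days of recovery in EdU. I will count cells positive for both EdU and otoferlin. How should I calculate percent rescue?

Move the EdU into the gentamicin bath first. Percent rescue depends on a clear wild-type response, and your schedule could erase it. Division peaks some 12 to 21 hours after injury, so many precursors probably finish copying their DNA before you rinse. Their daughters would stay unlabeled throughout recovery.

Give each genotype 500 µM EdU during the 24 hours of gentamicin, with siblings in EdU alone. Fix some at washout to count survivors. Keep the others in plain medium for 48 hours, then stain and score matching neuromasts, averaging within each fish.

For each genotype, calculate D as mean double-positive cells in treated fish minus the untreated mean. Percent rescue is 100 × (D for transgenic mutants − D for mutants)/(D for wild types − D for mutants). Use it only if wild-type D is clearly above both zero and mutant D.

The timing concern has little direct evidence behind it, so include one wild-type dish labeled after washout as a check. Because better survival could also look like rescue, compare one-day and two-day chases and stain for cleaved caspase-3.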